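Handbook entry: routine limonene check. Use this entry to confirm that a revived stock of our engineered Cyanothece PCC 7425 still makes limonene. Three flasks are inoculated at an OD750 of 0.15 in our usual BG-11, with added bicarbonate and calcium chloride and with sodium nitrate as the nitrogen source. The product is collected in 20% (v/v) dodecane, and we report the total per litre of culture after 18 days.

These readings arise as limonene leaves the cells and collects in the dodecane. The solvent can inhibit dilute cultures on urea, which benefit from about 72 hours of growth before it is added. These flasks contain nitrate, on which this strain is barely affected, so proceed as usual.

1. Add dodecane at inoculation, because it limits evaporation and waiting has no demonstrated benefit here.
2. Leave it on until harvest, so that trapping is continuous.
3. If the medium ever changes, compare growth with and without dodecane, because tolerance may change too.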